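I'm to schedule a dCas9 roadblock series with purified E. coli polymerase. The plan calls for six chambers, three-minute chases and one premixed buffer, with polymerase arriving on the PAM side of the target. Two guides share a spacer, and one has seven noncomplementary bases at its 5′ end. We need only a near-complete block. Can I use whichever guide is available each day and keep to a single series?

Drift in buffer composition would be the common concern, but one mix covers every chamber.

I do pause at the spare bases, since a strand left loose where a motor starts peeling probably helps it along. Against PAM-distal transcription, an unpaired 5′ extension increases read-through, and an extension strengthens the block by pairing with the displaced DNA strand to bridge the bubble.

But the tail can only help a polymerase that attacks that end. Mine will arrive PAM-proximally, at the opposite end of the hybrid, where these guide changes don't affect the collision.

I'll book the six chambers as one series and use either guide. I'll keep the chase at three minutes, apply the routine occupancy and spontaneous-loss corrections, and expect read-through near zero throughout.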